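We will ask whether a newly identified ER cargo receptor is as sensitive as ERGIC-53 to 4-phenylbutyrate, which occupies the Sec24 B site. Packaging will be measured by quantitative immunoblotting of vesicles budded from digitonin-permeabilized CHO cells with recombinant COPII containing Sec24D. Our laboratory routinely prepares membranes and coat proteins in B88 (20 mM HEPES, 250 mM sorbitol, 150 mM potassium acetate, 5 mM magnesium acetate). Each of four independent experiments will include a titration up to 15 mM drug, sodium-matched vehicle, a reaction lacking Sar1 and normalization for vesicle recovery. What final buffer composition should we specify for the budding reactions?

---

B88 is the obvious choice because it supports COPII budding well. The planned controls cover added sodium, Sar1-independent release and differences in vesicle yield. None of them, however, addresses whether the buffer itself interacts with the site under study.

The Sec24 B site uses basic residues to bind carboxylate groups on export signals, including the free C terminus of the ERGIC-53 tail. Phenylbutyrate mimics such a signal with a carboxylate attached to a hydrophobic group. B88 contains 160 mM acetate, counting the magnesium salt, which is more than ten times the highest drug concentration. Acetate lacks the phenyl group and should bind much more weakly, but at that excess even weak binding could partly occupy the site.

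ERGIC-53 is packaged in acetate buffers, so complete blockade is unlikely. Partial competition could still reduce baseline capture and blunt the response to a drug that already needs millimolar concentrations. Having ERGIC-53 in the same reaction would not necessarily cancel this, because the two cargoes may differ in affinity and in their other contacts with the coat. Glutamate and gluconate are poor substitutes, since they also carry carboxylates. Chloride avoids that feature at the same ionic strength, although it may lower budding efficiency.

Acetate interference is a chemically plausible risk of uncertain size, and it is inexpensive to avoid. The recommended final buffer is 20 mM HEPES-KOH at pH 7.2, 250 mM sorbitol, 150 mM KCl and 5 mM MgCl2, with the usual nucleotides and ATP regeneration system, and with drug and sodium-matched vehicle at the same pH. Wash the membranes and exchange the coat proteins into this buffer so that the stocks do not bring acetate back. Before the four experiments, run one pilot beside B88 to confirm that Sar1-dependent ERGIC-53 packaging remains robust and responds to the drug.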